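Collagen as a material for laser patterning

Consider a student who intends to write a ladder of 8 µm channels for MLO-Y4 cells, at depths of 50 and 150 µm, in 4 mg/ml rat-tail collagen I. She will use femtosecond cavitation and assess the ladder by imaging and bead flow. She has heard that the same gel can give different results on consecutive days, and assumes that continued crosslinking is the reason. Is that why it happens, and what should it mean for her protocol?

The effect itself is clear. Cell-sized channels written in this collagen directly after thermal gelation close as the cavitation bubbles collapse. Channels written 24 hours afterwards stay open.

Her explanation is plausible but unproven. A newly formed network may be incompletely crosslinked and too weak to support a cavity, yet a change in hydration or in dissolved gas could also account for the difference. Her protocol does not have to settle the matter, because a day's wait succeeds whichever is responsible.

Preparation therefore begins on the day before the laser is needed. The glass and PDMS receive aminosilane and then glutaraldehyde, which counters the tendency of collagen to come away from them. The collagen is cast, gelled and kept hydrated for 24 hours, together with a spare sample for calibration. Of all the steps, this interval matters most, as it determines whether the ladder survives being written.

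A suitable optical arrangement delivers 1.2–1.4 W at 800 nm with a 40× water objective of 0.8 NA. At a depth of 50 µm, exposures exceeding roughly 2 × 10⁵ J/cm² cavitate the gel and yield lumens 8–10 µm across. Weaker exposures leave only fine tracks of a micrometre or less. Horizontal channels become narrower with depth at a given dose, so the 150 µm level needs its own calibration in the aged spare. Her target of 8 µm suits cells in single file, whereas 12 µm would improve connectivity at the price of admitting several at once.

Assessment starts when no bubbles remain. Confocal reflectance shows the shape of each lumen, and fluorescent beads of approximately 0.5 µm show whether it conducts fluid. Both precede seeding, since resident cells stop the beads.

The student should thus describe crosslinking as a possible cause in her report, and book the laser for a full day after her gels will have set.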